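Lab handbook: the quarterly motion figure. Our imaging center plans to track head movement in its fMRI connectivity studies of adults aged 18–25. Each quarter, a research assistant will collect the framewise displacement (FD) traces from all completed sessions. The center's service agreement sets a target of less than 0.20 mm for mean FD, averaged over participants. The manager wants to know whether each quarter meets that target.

1. Confirm what is being claimed. When connectivity is compared across groups or traits, mean FD is an incomplete description of motion, because magnitude represents only about half the variance across FD features in young adults. That work warrants checking components that also cover spikiness, frequency content and autocorrelation. Here the agreement defines its target as mean FD, so the mean is exactly the quantity required.
2. Use the same FD formula and acquisition protocol throughout, since changing either can change the number without any change in behavior.
3. Average FD over each participant's frames, and then average across participants. This gives each person equal weight, as the target requires.
4. Include every completed session, because dropping restless volunteers would flatter the result.
5. Word the finding as a statement about average displacement, which is what was measured. Additional motion features cannot alter whether this average lies below a threshold.
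6. Send the manager the average and the participant count, and mark the target as met if the average is under 0.20 mm.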